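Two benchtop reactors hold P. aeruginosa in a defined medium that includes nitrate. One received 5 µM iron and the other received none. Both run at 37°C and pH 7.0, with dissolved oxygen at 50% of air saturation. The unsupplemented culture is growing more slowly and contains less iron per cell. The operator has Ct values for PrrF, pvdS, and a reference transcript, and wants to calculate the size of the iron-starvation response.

The usual approach compares transcripts with and without added iron, and its flaw is that it assumes deprived cells can still respond. During anaerobic nitrate respiration, they may barely do so. Growth nearly ceases and cellular iron drops, while PrrF and pvdS hardly move. Such cultures need iron-replete medium with calprotectin, an Fe(II)-binding protein that allows growth and strong induction.

These reactors, however, are held at half of air saturation. The cells are respiring oxygen, so omission is appropriate and the standard calculation applies.

1. Begin with amplification. If a reaction starts with N copies and doubles each cycle, it contains N × 2^c copies after c cycles.
2. Fluorescence crosses the threshold at a fixed amount of product, K. Therefore N = K × 2^(−Ct).
3. Divide target by reference to remove differences in RNA input. This ratio is proportional to 2^(−ΔCt), where ΔCt is the target Ct minus the reference Ct.
4. Divide the unsupplemented ratio by the supplemented ratio. The threshold constants cancel, leaving fold change = 2^(−ΔΔCt), where ΔΔCt is ΔCt without iron minus ΔCt with iron. A ΔΔCt of −4, for example, would mean sixteenfold induction.
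5. Test the assumptions. A dilution series should show near doubling per cycle, the reference should be steady at equal RNA input, and controls lacking reverse transcriptase should give negligible signal.
6. Repeat with independent reactor runs. Calculate the mean and confidence interval on the ΔΔCt scale, then convert them to fold changes.

The operator can report these values as the aerobic response to iron omission. Evidence for the contrast between aerobic and anaerobic cultures is mixed across laboratories, so the operator should confirm that both markers actually rose while cell density was still increasing.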